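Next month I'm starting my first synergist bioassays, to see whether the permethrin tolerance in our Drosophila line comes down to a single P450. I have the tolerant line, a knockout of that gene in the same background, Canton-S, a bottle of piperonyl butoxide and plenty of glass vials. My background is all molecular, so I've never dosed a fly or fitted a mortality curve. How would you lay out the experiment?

I'd run permethrin dose-response curves on all three lines, each with and without piperonyl butoxide (PBO). The key comparison is the tolerant line against its knockout, with Canton-S as a susceptible reference from a different background.

Start with a range finder. Put 200 µL of permethrin in acetone into each 20 mL vial, using tenfold steps from about 0.01 to 100 µg per vial. Roll the vials in a hood until dry and air them for an hour. Add 20 females aged three to five days, allowed a day to recover from CO2, and plug with cotton moistened with 5% sucrose. Hold them at a steady 25 °C, since pyrethroid toxicity changes with temperature. Score knockdown at one hour and mortality at 24 hours, counting flies that cannot stand after a tap as dead.

Titrate PBO alone too, at roughly 1 to 100 µg per vial, and choose the highest dose harmless to all lines. Pre-expose flies for an hour, giving the comparison groups an hour in acetone-treated vials.

For the real experiment, use six or seven doses spanning about 10 to 90% mortality, shifted lower for PBO groups. Run three vials per dose on three separate days, with acetone-only and PBO-only controls. That is nearly 3,000 females per round, so expand your stocks now, or drop to two vials per dose. Apply Abbott's correction for control mortality of 5 to 20%, and repeat anything higher.

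Fit dead and alive counts against log dose with a probit model in R, including day, and report LC50 values and synergism ratios (LC50 without PBO divided by LC50 with it) with confidence intervals. If this P450 explains the tolerance, the knockout should approach Canton-S, and PBO should largely close the gap between tolerant and knockout flies. Expect some synergism even in Canton-S. Leftover tolerance in the knockout that PBO removes suggests other P450s or esterases, while tolerance that survives PBO makes sequencing para for target-site mutations worthwhile.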